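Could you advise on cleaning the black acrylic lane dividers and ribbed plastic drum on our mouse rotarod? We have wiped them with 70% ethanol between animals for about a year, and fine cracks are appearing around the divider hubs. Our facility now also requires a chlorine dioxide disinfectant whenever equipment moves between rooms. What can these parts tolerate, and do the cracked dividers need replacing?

Stop using ethanol, which crazes acrylic, especially at stressed points such as hubs. Replace dividers that wobble or have cracks that are spreading, run right through or catch a fingernail. Faint crazing can stay while you order spares, although it is harder to disinfect.

- Between animals, use mild detergent on both parts, wipe with water and dry. Avoid isopropanol, acetone and ammonia cleaners.
- Between rooms, acrylic generally tolerates chlorine dioxide at the label dilution and contact time. Wipe with water and dry afterward, since residue corrodes metal.
- Drum plastics vary, so check with the manufacturer or spot test an end. Use a soft brush, because worn ribs change grip.

Avoid overtightening replacements, and switch cleaners between cohorts if possible, since odor can affect behavior.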